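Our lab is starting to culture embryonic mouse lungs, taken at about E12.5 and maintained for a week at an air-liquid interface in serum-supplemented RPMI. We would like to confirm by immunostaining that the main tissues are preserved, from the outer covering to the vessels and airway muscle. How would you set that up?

Plan on being unable to score the outer covering. The mesothelial markers WT1 and ALDH1A2 can both lose their normal distribution in healthy cultures, so requiring an outline on any surface risks rejecting good explants. KDR is similarly undependable. Start with EMCN for vessels, ACTA2 or TAGLN for muscle, and POSTN for matrix. Because the evidence is sparse, verify every marker in independent week-old controls stained beside uncultured E14.5 lung. Unless the cultured controls show a reproducible outline, report the mesothelium as not assessable and count no defect.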